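A memory researcher would naturally assume that someone who calls a lookalike picture "new" has spotted the change. But people also say "new" when the original never comes to mind, so forgettable pictures earn undeserved credit for discrimination.

Likewise, a scanning ion-conductance microscope seems to report only height. Its pipette hovers closer to strongly charged surfaces, however, so they read too low, and a weakly charged layer lying on them looks too thick. Both numbers answer to two influences.

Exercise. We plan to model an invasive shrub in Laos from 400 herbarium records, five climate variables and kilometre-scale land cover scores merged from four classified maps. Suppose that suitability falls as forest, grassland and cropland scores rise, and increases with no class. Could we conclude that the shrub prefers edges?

Solution. The predictor has two inputs, so differences in either can pass for differences in the other. Cover corresponds to discrimination or height, and agreement among maps to forgetting or charge. Disagreement spreads a pixel's score across classes, so a shrub recorded in poorly classified country seems to avoid everything.

Suitability may therefore be tracking classification uncertainty. Map each pixel's maximum class score, excluding open water, beside suitability, and compare presences with background points. If suitable sites have low maxima, withhold the edge claim until field data or independent, finer imagery separates real mosaics from mapping problems.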